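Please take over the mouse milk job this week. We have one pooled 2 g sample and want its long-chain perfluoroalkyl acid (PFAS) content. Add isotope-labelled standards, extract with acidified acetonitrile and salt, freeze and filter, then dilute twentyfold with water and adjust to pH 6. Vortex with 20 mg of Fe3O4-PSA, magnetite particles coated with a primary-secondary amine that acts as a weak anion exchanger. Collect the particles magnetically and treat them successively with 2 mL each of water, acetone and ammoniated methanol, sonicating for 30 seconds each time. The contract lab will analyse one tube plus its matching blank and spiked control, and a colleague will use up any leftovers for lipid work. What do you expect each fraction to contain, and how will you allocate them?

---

The conventional expectation is that water removes salts and polar material, acetone removes residual lipid, and ammoniated methanol releases the PFAS by neutralising the amine. On that reading, the last fraction goes to the contract lab and the acetone goes to the colleague. Since the sample is unique and leftovers will be consumed, each assignment needs checking.

Poor capture seems a modest concern. Twentyfold dilution weakens the acetonitrile and lowers competing salt, and at pH 6 the acids are anionic while the amine is substantially protonated. The water wash should also remove little, because both charge attraction and the poor water solubility of long fluorinated tails favour retention.

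Acetone is less safe. It solvates those tails well, removing the hydrophobic contribution to binding, and it is a poor medium for keeping a weak amine charged. It is also a ketone, which can condense with primary amines to form less basic imines or, with this diamine, cyclic adducts. The wash may therefore alter the exchange sites themselves. How far this proceeds during brief sonication is uncertain, and ion pairs with these very strong acids may persist. Nevertheless, the ability of commercial polymeric exchangers to hold PFAS through a methanol wash does not establish that these particles will hold them through acetone.

The labelled standards would correct a partial loss, but cannot restore signal if most of the analyte leaves in another tube. The spiked control would reveal that failure only after the colleague had used up the acetone.

The working prediction is mostly salts and polar residues in the water, residual lipid plus possibly much or most of the PFAS in the acetone, and the remaining PFAS in the ammoniated methanol. Confidence in the exact split is low, but the allocation need not depend on it.

Both organic fractions will go to the contract lab as one sample, gently evaporated separately and combined in methanol, with the blank and spiked control treated identically. The extra lipid is a tolerable cost given the labelled standards. The colleague gets the frozen-out fat and the water wash.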